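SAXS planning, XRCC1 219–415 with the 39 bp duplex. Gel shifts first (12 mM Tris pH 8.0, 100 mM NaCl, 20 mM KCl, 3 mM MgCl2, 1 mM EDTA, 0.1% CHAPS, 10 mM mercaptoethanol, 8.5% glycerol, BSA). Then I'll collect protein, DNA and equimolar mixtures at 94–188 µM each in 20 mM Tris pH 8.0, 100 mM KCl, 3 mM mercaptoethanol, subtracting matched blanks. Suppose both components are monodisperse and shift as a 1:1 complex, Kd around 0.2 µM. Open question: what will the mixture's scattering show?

The first thing to work out is how much complex you will have. With a Kd of 0.2 µM and each partner at 94–188 µM, mass action gives about 95–97% bound. Your SAXS buffer differs from the gel-shift buffer, but the pH is the same and the ionic strength is slightly lower, and removing magnesium should, if anything, favor electrostatic binding. Even tenfold weaker affinity would leave about 86–90% bound, so dissociation is unlikely to change the picture.

A 39 bp duplex could have room for a second protein at these concentrations. However, your shifts indicate 1:1 binding, and equimolar mixing leaves little protein to fill a weaker site. Repulsion between the charged particles could also depress the lowest-angle intensity at roughly 4–9 mg/mL. With 100 mM KCl screening the charge, I would expect a modest effect that your concentration series can reveal and let you extrapolate away.

The mixture should therefore scatter mainly as a single 1:1 complex of roughly 46 kDa, made up of about 22 kDa of protein and 24 kDa of DNA. Expect a linear Guinier region and a curve distinct from the sum of the separate components, with forward scattering roughly 1.8–1.9 times that sum at matched concentrations. The duplex is about 130 Å long, so the maximum dimension should be around that or larger, depending on how far the protein projects. The radius of gyration need not rise much, since protein bound near the middle could leave it similar or smaller, whereas binding near an end would tend to increase it. DNA has roughly twice the contrast of protein, so allow for that in mass estimates and use separate protein and DNA phases when modeling the low-resolution shape.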